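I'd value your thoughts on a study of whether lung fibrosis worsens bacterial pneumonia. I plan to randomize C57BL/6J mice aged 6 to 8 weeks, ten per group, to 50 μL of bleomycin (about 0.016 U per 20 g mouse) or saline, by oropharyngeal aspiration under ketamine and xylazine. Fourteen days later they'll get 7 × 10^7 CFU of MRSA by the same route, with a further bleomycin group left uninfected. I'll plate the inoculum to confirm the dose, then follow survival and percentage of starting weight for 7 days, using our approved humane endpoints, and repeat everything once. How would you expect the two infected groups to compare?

Your bleomycin dose works out to about 0.8 U/kg, which should give moderate injury with few deaths by itself. At day 14, collagen deposition should be established, with some inflammation remaining, and fibrosis should persist through your week of observation.

The main question is whether the challenge leaves room for a difference. Roughly 2 to 4 × 10^8 CFU is usually needed to kill healthy C57BL/6 mice by the airway, depending on the strain and preparation, so you are about three- to sixfold below that. Your inoculum still outnumbers the million or two resident alveolar macrophages by several tens to one, making control dependent on neutrophils recruited over the first day. That should make healthy mice clearly ill without overwhelming them, while exposing any shortfall in clearance or respiratory reserve. Uniform death or no illness in both groups is therefore unlikely.

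Weight needs a little care. Bleomycin mice may be roughly 5 to 15% lighter than controls at infection, comparable to the loss the infection itself causes. Express the curves relative to infection-day weight, show absolute weights too, and apply the humane endpoint baseline as approved. Record which criterion prompts each euthanasia, since a mouse that starts closer to the weight limit can reach it without worse pneumonia. Your uninfected bleomycin group will show the background decline, which is likely to be small by this stage.

I would expect the saline mice to lose roughly 10 to 15% over the first two days and then recover, with all or nearly all surviving. The bleomycin mice should fare worse, with slower recovery, possibly deeper weight loss, and some reaching endpoints, mostly in the first three or four days. The survival gap may be modest and hard to resolve even with twenty per group. That outcome would support worse pneumonia in bleomycin-injured, fibrotic lungs, though attributing it to impaired clearance would require lung bacterial counts.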